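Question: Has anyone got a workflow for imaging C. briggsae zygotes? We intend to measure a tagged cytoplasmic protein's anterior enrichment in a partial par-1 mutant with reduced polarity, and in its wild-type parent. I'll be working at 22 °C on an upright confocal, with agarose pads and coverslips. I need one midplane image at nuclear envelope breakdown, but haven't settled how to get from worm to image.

Best answer: Watch for any overlap between the time a specimen is physically restrained and the time its asymmetry is being set up. Restraint that is harmless to an intact system can matter once part of the machinery is impaired, maybe because nothing is left to compensate. The artifact then falls mainly on one group and looks like biology.

A pad and coverslip flatten an egg slightly. In C. elegans, wild type generally tolerates that, whereas one weak par-1 mutant can give variable results if flattened while polarizing. I don't know that C. briggsae does the same, or which way its values would move. If it does, you might report an unstable phenotype that undisturbed embryos don't have.

I would leave the embryos to polarize in their mothers. Get the confocal and a 2% pad ready first, dissect, mount without delay, and stage in transmitted light as soon as the coverslip is on. For both genotypes, accept only zygotes at maternal pronuclear migration or later that haven't passed your imaging stage. Don't settle for two visible pronuclei, and don't let younger eggs catch up on the slide.

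Since this is another species, also mount a separate batch deliberately early, and compare its mean and spread with the late-mounted batch at envelope breakdown. If the suspicion is right, the mutant batches should differ more than the wild-type ones. Use the late-mounted embryos for your actual comparison.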